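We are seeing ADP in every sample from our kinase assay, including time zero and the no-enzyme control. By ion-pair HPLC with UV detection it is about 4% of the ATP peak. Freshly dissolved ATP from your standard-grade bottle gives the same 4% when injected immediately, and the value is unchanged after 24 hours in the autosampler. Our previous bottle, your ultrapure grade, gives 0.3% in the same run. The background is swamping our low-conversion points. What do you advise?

We recommend switching back to the ultrapure grade. Your results show that the ADP is already in the standard-grade powder, since it appears immediately, needs no enzyme and does not increase in solution. The 0.3% result in the same run also clears your HPLC method.

1. Prepare ultrapure ATP at 10 to 100 mM on ice and adjust it promptly to pH 7 to 7.5 with NaOH, since the disodium salt gives an acidic solution.
2. Check the concentration at 259 nm using an extinction coefficient of 15,400 per molar per centimeter, and freeze single-use aliquots at −20 °C or below.
3. Subtract a matched no-enzyme blank at each ATP concentration, and check each new lot before use.

Subtraction alone is unlikely to rescue your existing low-conversion points, and ADP can inhibit kinases, so repeat any initial rates that matter.

If you must use this bottle, purify the ATP by anion exchange. If even 0.3% is too high, measure the phosphorylated product instead. Avoid adding an ATP regenerating system to the assay, because it would also consume the ADP you want to measure.

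Please compare the 4% with the lot's certificate of analysis. If it is outside specification, send us the lot number and both chromatograms so that we can look into a replacement.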